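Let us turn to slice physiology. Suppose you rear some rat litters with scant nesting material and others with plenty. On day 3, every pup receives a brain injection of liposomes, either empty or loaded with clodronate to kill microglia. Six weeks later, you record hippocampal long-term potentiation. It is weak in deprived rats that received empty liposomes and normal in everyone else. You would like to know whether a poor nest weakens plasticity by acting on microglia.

Ask yourselves which rat experienced only the poor nest. None did. Each was also anesthetized, injected and given particles that microglia swallow. Even empty liposomes can alter these cells in newborns, so weak potentiation might need two challenges. Clodronate removes the cells responding to both, and your traces would look the same either way.

To separate the explanations, include saline and uninjected animals under both nesting conditions, making eight groups. Within each treatment and sex, subtract mean potentiation after normal rearing from that after deprivation. Compare those differences using interaction contrasts with confidence intervals, allowing for slices sharing a rat and rats sharing a litter.

If all three controls show a similar loss and clodronate reduces it, your interpretation gains support. If only empty liposomes reveal the loss, suspect the vehicle. If saline reveals it too, but uninjected rats are spared, suspect the procedure.

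This two-challenge account is unproven, and the added groups are how you test it. Until then, your conclusion applies only to rats injected with liposomes.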